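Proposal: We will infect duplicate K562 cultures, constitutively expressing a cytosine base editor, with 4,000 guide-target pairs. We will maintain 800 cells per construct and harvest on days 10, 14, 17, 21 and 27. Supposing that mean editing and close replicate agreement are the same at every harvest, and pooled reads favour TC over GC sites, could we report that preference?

Review: Random loss of constructs is the obvious concern, but this coverage is ample. More interesting is that cells carry a possibly costly activity for weeks before being scored. Any that escape such a cost can outbreed the rest. Takeovers can be quick: hamster cultures meant to lack a surface sugar can fill within weeks with sugar-making cells of unknown origin.

To distort these data, weakly editing cells would have to gain ground, lowering the late averages or separating the replicates. Both symptoms can appear from about three weeks in such screens, possibly through editor toxicity, which is why days 10–17 are the usual window. Under the stated outcome, however, day 27 matches day 10 on both counts.

The preference could therefore be reported from all five harvests. Within each replicate, divide summed edited reads by summed total reads for each guide and position, and merge as usual.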